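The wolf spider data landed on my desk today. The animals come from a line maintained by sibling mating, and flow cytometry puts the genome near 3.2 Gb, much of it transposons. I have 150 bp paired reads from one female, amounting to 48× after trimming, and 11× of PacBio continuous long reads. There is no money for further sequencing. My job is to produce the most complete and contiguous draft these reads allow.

The long reads are too thin to assemble well alone, so DBG2OLC makes sense. It recognises overlapping reads by the short-read contigs they share, which makes my choice of contigs the main decision. Using them all is tempting, but collapsed repeats connect unrelated reads, shallow contigs are often errors, and tiny ones offer few informative k-mers.

First I will build unscaffolded contigs with SparseAssembler and plot each one's depth against its length. Reported k-mer depth should be near C × (L − k + 1)/L. With trimmed coverage C = 48, read length L = 150 and k = 51, that gives 32. I will take the actual centre from where the long contigs gather.

If it is 32, I will start by keeping depths of 16 to 48 and lengths above 300 bp, adjusting to the plot. I should not lose my nerve if most contigs and around two fifths of their bases go. The long reads can bring that sequence back, and the draft can end up both longer and less broken.

Next I will run the retained contigs with long reads of at least 1 kb, using `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Chimera removal stays on even at this coverage.

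Support for the filter is narrow, so I need an unfiltered control with the same settings. Then I can vary cutoffs and parameters, judging N50 and total length together and setting `LD 0` whenever the contigs change.

Consensus gets the same contig set as the chosen run, followed by short-read polishing. Because misjoins and duplication can flatter both statistics, I will check BUSCO and map the short reads back, looking for high proper pairing and single peaks in depth and insert size. I will also warn the group that many repeats will still be missing.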